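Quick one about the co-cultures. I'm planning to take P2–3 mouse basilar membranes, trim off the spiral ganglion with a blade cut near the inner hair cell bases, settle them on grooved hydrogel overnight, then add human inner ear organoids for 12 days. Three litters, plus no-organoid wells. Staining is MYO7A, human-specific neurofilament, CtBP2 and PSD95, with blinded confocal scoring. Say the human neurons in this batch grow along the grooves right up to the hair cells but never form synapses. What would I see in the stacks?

The cut is the part I'd think through first, since it leaves short mouse fibre stumps under the hair cells and passes close to the cells you want contacted. Those stumps have lost their cell bodies, so they should degenerate within the first few days, and you are fixing at about day 13. They also won't label with human-specific neurofilament, so they can't pass for human ingrowth. PSD95 staining doesn't distinguish species, and the odd mouse punctum might linger, but your no-organoid wells will show that background. As for the blade, it may remove inner hair cells where it strays too close. Those stretches will be obvious as gaps in the MYO7A row, and you can score the intact stretches across your three litters. Neither effect should change the picture.

The hair cells make ribbons themselves and can retain them without a nerve partner, so CtBP2 staining won't vanish just because synapses fail to form. After this long without innervation, the ribbons may be fewer, more variable in size or displaced from the basal membrane. The antibody will also label nuclei. The human neurons may contain some PSD95 of their own, and an occasional punctum will lie near a ribbon by chance, particularly in a maximum projection, so judge apposition in the individual optical sections.

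In the stacks, then, you'd see human neurofilament-positive fibres running along the grooves and ending against, or passing beside, MYO7A-positive hair cells. Those cells would contain CtBP2 puncta, but the ribbons would lack a matching PSD95 patch in the adjoining human fibre. The no-organoid wells would show similar hair cells and unpaired ribbons, with no human fibres. Your blinded counts should give plenty of fibre contacts in the co-cultures, with paired CtBP2–PSD95 puncta per hair cell near zero and about the same as in the controls.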